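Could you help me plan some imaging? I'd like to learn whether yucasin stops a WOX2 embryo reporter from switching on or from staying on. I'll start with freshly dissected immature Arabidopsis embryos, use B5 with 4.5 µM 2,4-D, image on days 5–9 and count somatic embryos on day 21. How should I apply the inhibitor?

Both outcomes involve losing a signal, and a supposedly selective drug can achieve that by destroying the tissue. Diabetes researchers see this with streptozotocin. It targets insulin-making cells, but just above its working dose it wipes out nearly the whole cultured mouse islet, and nobody knows exactly why.

Your explant is the islet here. If it died, a dark reporter would wrongly suggest that acquiring embryo identity needs auxin synthesis.

Going straight from dissection onto yucasin can kill the lot. Evidence is sparse and the cause unknown, but timing matters. Give them one day without it, then move them to 150 µM yucasin or 0.1% DMSO, well before WOX2 appears on days 6–7. Check growth at every session, and trust neither darkness nor zero embryos without confirmed survival.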